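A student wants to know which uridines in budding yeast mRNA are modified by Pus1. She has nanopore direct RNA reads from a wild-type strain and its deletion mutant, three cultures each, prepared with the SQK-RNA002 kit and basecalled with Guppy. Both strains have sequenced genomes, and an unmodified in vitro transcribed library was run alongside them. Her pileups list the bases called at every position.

The right statistic follows from how the basecaller treats the altered current that pseudouridine produces. With RNA004 and Dorado, the base is often still read as U, so mismatch filters lose real sites and scoring must use background-corrected modification calls. These libraries, however, used RNA002. Here the disturbance commonly becomes a C call, and the usual mismatch analysis is appropriate.

Let f be the modified fraction, s the probability that a modified base is read as C, and e that probability for unmodified U. The expected C fraction is then m = fs + (1 − f)e, which gives m − e = f(s − e). Excess mismatch therefore rises with occupancy.

She should exclude genomic variants, calculate C/(C + U) at well-covered positions, and estimate e from the unmodified library. Sites whose excess appears consistently in wild type and disappears in the mutant are candidate Pus1 targets.

Because s depends on context, the excess is not an absolute occupancy. Results vary among labs, so she should check known Pus1 sites first and confirm important new ones chemically.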